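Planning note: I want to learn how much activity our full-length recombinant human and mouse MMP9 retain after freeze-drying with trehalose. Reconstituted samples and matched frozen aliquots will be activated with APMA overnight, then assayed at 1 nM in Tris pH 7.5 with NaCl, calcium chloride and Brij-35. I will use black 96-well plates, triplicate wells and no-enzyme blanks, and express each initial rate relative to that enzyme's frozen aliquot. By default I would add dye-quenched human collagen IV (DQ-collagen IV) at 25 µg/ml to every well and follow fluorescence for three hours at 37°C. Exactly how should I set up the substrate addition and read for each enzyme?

I need a rate proportional to active enzyme and large enough that a loss of perhaps 20% stands out. Each enzyme is compared with its own frozen aliquot, so species differences in turnover cancel, provided both give a measurable slope. Carryover seems minor: diluting a roughly micromolar activation mixture to 1 nM leaves about a micromolar of APMA and too little trehalose to affect viscosity.

The size of the signal worries me more. Collagen IV is around 500 kDa, so 25 µg/ml is only about 50 nM. MMP9 cuts denatured collagen rapidly, but its activity on native collagen IV is weak and depends on the preparation. If I guess one to a few cuts per enzyme per hour, 1 nM enzyme makes only about 3 to 10 nM of cuts in three hours, each unquenching a small part of a large, heavily labelled molecule. That could be comparable to drift in the blanks at 37°C. Any denatured fraction would react faster, but could give a short burst that I mistake for an initial rate. I also cannot assume that the mouse enzyme handles human collagen IV as well as the human one does. Triplicates and normalisation will not rescue a denominator near zero.

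My question is about surviving activity, so nothing requires collagen IV. DQ-gelatin is cleaved readily by both enzymes, engages their gelatin-binding domains as well as the catalytic site, and should give clear slopes within tens of minutes. Its drawback is earlier substrate depletion, which I can handle by fitting only the start.

My turnover figure is a guess, but collagen IV carries a real and avoidable risk of an unreadable ratio. I will use DQ-gelatin at 25 µg/ml for both enzymes, adding it last from one prewarmed mix to samples and blanks. I will read immediately at about 495 nm excitation and 520 nm emission, every minute for an hour at 37°C, and compare the early linear, blank-subtracted slopes.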